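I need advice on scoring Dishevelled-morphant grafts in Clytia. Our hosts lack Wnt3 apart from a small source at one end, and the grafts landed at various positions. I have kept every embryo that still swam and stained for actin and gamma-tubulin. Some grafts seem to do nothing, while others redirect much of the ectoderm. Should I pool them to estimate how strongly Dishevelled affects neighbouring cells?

Pooling could mix false positives with false negatives. Poorly incorporated tissue can impose an aboral pole over long distances regardless of Dishevelled, while a nearby Wnt3 source can conceal real reversal.

Your priority is to classify incorporation, blind to gamma-tubulin. Reconstruct the actin surface of uncompressed embryos, using ungrafted ectoderm as your baseline. Separate out every mound, radial rosette or smooth boundary wrapped in elongated cells. Do likewise for a generous set of control-morpholino grafts, and report both rates. Base your estimate on the flush, unflagged remainder.

For these, record the distance to the source and treat nearby negatives as uninformative. Compute atan2(Δy, Δx) from apical centroid to basal body, listing offsets below 1 µm as unpolarised. Obtain each embryo's circular mean and spread inside the graft and on each side.

A core polarity defect should spare oral and lateral neighbours and reverse aboral ones, whereas a false pole turns the flanks too. That expectation is provisional and comes from Strabismus and Flamingo, so verify yours with morpholino and tracer in one blastomere at roughly 16 cells.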